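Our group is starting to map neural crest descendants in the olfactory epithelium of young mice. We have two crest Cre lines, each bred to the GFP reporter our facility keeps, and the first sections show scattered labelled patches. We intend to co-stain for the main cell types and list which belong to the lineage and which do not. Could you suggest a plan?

Cross one driver now to a second reporter with another locus and promoter, making sure ROSA26-lacZ is included. A single reporter can hide an entire cell class: CAG-CAT-EGFP may label neighbouring cells but no receptor neurons under Wnt1-Cre or P0-Cre, yet P0-Cre with ROSA26-lacZ marks some.

Exclude a cell type only after two controls succeed. Cre acting at your drivers' stage must recombine the reporter, and germline Cre must label nearly every cell of that type at your collection age. Published experience is inconsistent, so confirm this in your tissue.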